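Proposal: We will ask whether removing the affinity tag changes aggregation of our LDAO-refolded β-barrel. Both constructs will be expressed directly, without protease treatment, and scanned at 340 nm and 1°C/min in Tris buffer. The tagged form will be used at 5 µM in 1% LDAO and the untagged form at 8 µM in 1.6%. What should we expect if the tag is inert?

Review: Residual protease often confuses tag comparisons, but none is used here. My concern is that one sample is a uniformly stronger version of the other. Such scaling looks neutral, yet an outcome can be more sensitive to one component than to its partner.

In this system the midpoint seems to respond more to detergent than to protein, probably because surplus micelles hinder contact between unfolding barrels. The evidence is limited, but I expect the untagged sample to aggregate later even with an inert tag. You would wrongly conclude that the tag promotes aggregation.

The proposal cannot rely on its matched ratio. Add two series with one construct, checked for folding and oligomers: 5 to 25 µM at 1% LDAO, and 2.5 to 20 µM with LDAO rising proportionally from 0.5% to 4%. The first should lower the midpoint and the second raise it, with linearity doubtful beyond 2%. Then compare the constructs under a single condition, starting with 5 µM, 1% and 1°C/min.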